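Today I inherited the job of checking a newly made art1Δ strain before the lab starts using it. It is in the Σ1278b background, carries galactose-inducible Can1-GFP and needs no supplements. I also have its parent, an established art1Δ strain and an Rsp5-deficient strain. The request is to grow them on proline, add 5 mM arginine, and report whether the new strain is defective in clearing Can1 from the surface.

The essential step is to compare the new strain with its parent, each with and without arginine, in the same batch of proline medium.

Does proline give me any reason to hesitate? It causes trouble when cycloheximide is the stimulus, because Can1 can then be internalised without Art1, Bul1 or Bul2, which hides the adaptor requirement. The evidence for that is limited, but it would be enough to move a cycloheximide assay onto ammonium. My cells receive only arginine. Its transport exposes the Art1 recognition site on Can1, which is exactly the route I have been asked to test. I can follow the request as written.

1. I will grow all four strains in proline minimal medium buffered to pH 6.1, with no arginine, lysine or histidine present beforehand.

2. I will induce Can1-GFP with galactose, then add 3% glucose for an hour so that the protein already made reaches the surface.

3. I will split each culture, add 5 mM arginine to one half, and image both halves at matching times over about three hours, keeping the microscope settings fixed.

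4. On each cell I will draw one ellipse just outside the plasma membrane and a concentric one just inside it. The mean intensity between them, divided by the mean within the inner ellipse, is my measure of surface localisation.

5. I will compare each treated sample with its own untreated half, and repeat with independent cultures.

The ratio should drop in the parent and stay high in the Rsp5-deficient control. If the new strain retains Can1 at the surface as the established art1Δ does, I will report the expected defect in arginine-induced clearance on proline. If it behaves like the parent, I will recheck the deletion by PCR.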